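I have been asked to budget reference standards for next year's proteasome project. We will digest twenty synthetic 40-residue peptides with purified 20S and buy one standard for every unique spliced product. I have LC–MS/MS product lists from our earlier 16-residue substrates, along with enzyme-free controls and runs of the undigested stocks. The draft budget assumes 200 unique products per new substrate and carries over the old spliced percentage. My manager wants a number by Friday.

The order depends on that percentage, and I doubt it transfers. Longer substrates allow more pairings, yet their spliced share tends to be lower. The likely reason is that an end fragment needs only one cut, so it is plentiful and feeds splicing. Extra length adds no ends and mostly brings ordinary cleavage products.

First I need clean lists. I'll take an early time point, around two hours, to limit product re-entry, and remove anything in the enzyme-free controls. Those controls miss pieces cut from synthesis impurities, which can look spliced. So I'll search the undigested stocks for faulty precursors, especially deletions in hydrophobic peptides, and drop products sharing their junctions.

Next I'll label a product terminal if it contains the substrate's first or last residue, in either splice partner. The rest are internal, and ambiguous mappings get flagged.

Then I'll calculate the spliced fraction of terminal products, T, and of internal products, I. The overall share is wT + (1 − w)I, where w is the terminal fraction of all unique products.

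A pilot with 40-residue substrates should supply w. Until then, I'll assume w = 0.1–0.3, T = 0.5 and I = 0.13, giving about 17–24%. For 4,000 products, that means roughly 700–950 standards. Carrying over the short-substrate percentage could about double the budget.

If we later want splice-site preferences, I'll use internal products only, since our synthetic ends are arbitrary. That can cost around 70% of spliced identifications.

To check my reasoning, I'll plot each substrate's w, T and I against length, resampling whole substrates for uncertainty. I expect w to fall while the others hold. If they drift, I'll use length-specific values.

Friday's figure will be provisional, because these defaults depend on the pipeline and have little support beyond 35 residues. I'll also budget independently synthesized substrates to confirm key products.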